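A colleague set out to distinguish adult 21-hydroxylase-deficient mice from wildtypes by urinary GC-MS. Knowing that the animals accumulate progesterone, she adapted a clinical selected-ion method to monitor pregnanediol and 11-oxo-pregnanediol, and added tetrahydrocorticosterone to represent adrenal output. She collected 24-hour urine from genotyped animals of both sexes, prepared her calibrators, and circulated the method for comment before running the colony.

Make tetrahydroprogesterone with three additional hydroxyl groups the primary target. This metabolite, probably hydroxylated at 6, 11 and 16, distinguishes mutants in both sexes. She has the right precursor, but mice hydroxylate it more heavily than people do. Her simpler metabolites have not been ruled out, yet monitoring only their ions could miss the demonstrated marker. Tetrahydrocorticosterone should become a secondary measure for females, because a compound undetectable in wildtype males cannot reveal a decrease.

She should first compare full scans between genotypes of the same sex, including peaks missing from clinical libraries. The candidate is C21H34O5, whose methyloxime-trimethylsilyl derivative has a calculated mass of 683 and predicted fragments at m/z 652 and 562. Excluding its isomer tetrahydrocortisol takes the whole spectrum and retention index.

She can then pick monitoring ions from her data and validate sex-specific cutoffs against independent genotyped mice and plasma progesterone. That check is necessary because the marker has little testing behind it. Until she has an authentic standard, her results remain tentative and semiquantitative.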